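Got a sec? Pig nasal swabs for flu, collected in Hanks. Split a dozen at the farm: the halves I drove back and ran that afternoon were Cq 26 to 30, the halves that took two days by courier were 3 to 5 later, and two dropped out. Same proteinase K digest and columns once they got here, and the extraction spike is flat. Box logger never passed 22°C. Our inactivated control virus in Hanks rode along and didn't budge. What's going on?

Most likely, nucleases and bacteria from the pigs' noses are destroying the viral RNA in transit. Plain Hanks offers no protection, and two days at up to 22°C is plenty, so your digest comes too late. Your control had no nasal material with it, and inactivation may have made it tougher, while the flat spike argues against extraction trouble or inhibition.

- For PCR only, collect into a guanidine-based transport medium, or add the sample to your kit's lysis buffer at the farm at the usual ratio. Keep bleach away from both.
- If you need live virus, take a second swab into viral transport medium, or Hanks with 0.5% BSA and antibiotics, and ship overnight at 2 to 8°C. The protein also limits sticking to the tube, a less likely cause.

To confirm it, split a few fresh positives into plain Hanks at 22°C, plain Hanks at 4°C and lysis buffer at 22°C, then compare at 48 hours against an immediate extraction. The lysis buffer aliquots should stay within about a cycle. Also hold your control virus in negative swab fluid and clean Hanks, since loss only in the swab fluid implicates the nasal material. If neither chilling nor lysis holds the signal, ship on dry ice.

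For PCR without guanidine, try tubes prefilled with 1 mL of 0.4 mg/mL proteinase K to digest RNases in transit. Use water, since RNA may still degrade in Hanks. They keep about two weeks at room temperature and preserve SARS-CoV-2 RNA for three days, but are unproven for pig flu, so compare paired swabs first.

Treat earlier couriered negatives as unreliable, because you're losing roughly 8 to 30-fold.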